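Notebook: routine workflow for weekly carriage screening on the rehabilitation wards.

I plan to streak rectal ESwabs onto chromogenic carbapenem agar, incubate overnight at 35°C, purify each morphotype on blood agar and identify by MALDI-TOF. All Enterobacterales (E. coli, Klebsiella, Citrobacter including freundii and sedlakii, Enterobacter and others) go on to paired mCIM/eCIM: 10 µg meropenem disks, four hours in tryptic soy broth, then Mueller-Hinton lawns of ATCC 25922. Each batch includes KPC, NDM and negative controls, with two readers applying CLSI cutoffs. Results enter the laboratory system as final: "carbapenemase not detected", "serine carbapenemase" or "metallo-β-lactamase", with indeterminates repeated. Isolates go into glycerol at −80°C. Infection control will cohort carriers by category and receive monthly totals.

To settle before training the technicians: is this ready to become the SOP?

Because these results decide who shares a room, we need to follow what actually happens to the meropenem. Carryover of dye or antibiotic from the screening agar is unlikely to matter after purification on blood agar. Low broth zinc could weaken metalloenzymes, but the NDM control should expose a gross shortage, and the negative control covers deteriorated disks.

Next we add EDTA. Besides stripping zinc from enzymes, it removes the magnesium and calcium that stabilise the outer membrane. A sensitive isolate could grow poorly, destroy less meropenem and look like a metalloenzyme producer without being one. Robust control strains would not reveal that. The species list matters here, since C. sedlakii carries a chromosomal class A enzyme, Sed-1, while Enterobacter and C. freundii carry AmpC. When abundant, such enzymes might erode enough drug in four hours to give a positive mCIM. I would expect these errors to be occasional, but two readers would agree on the same misleading zone.

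The firmer problem runs the other way. If an isolate carries NDM together with OXA-48 or KPC, EDTA silences the NDM while the serine enzyme still destroys the disk. We would report a serine carbapenemase and place an NDM carrier among patients who lack it. The result looks clean, so repeating indeterminates would not catch it. Even correct calls would group KPC carriers with OXA-48 carriers, allowing them to exchange organisms.

I would hold the SOP for one change, since I am confident that treating these categories as final risks incorrect cohorting, although how often depends on local strains. We should make every positive mCIM provisional until a lateral flow assay or PCR has tested for KPC, OXA-48-like, NDM, VIM and IMP, and base cohorts and totals on the enzymes identified. Under that rule, a positive isolate with no target detected remains unresolved pending reference testing, and its carrier stays on contact precautions outside the cohorts.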